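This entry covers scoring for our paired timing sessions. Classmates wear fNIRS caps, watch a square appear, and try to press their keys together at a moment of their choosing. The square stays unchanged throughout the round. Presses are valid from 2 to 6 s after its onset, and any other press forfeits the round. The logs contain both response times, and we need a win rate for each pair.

The usual rule awards a win when |RT1 − RT2| < (RT1 + RT2)/8, and its flaw is that immediate reactions are similar enough to win without coordination. Here, a press before 2 s forfeits the round, so racing cannot win and the usual rule stands.

1. Measure both times from the square's onset and count forfeits as losses, so that the rate covers every round.
2. Apply the usual rule unchanged. The speed penalty used in games that permit racing alters only times below 1.6 s, so it would change no valid round.
3. Keep the existing instructions, because there is no graded speed penalty to warn players about.
4. Report raw gaps and response time distributions with the wins, because late presses receive wide margins.
5. Show each run separately, because performance can shift over a session.
6. Rescore pairings of people from different sessions and check that real partners do better. Experience with these games is mixed across labs, so verify that our scores reflect the partnership.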